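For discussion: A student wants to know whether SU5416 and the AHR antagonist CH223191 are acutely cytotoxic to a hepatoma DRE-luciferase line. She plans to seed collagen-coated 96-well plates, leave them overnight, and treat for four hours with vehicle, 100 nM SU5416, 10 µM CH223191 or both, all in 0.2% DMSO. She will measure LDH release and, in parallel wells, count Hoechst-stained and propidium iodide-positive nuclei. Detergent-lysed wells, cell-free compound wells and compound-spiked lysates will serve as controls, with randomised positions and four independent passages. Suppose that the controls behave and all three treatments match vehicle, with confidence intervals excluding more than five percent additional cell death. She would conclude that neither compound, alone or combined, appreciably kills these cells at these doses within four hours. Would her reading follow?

What else might these compounds do in the wells that could hide dying cells? Both are coloured, and SU5416 can fluoresce, so I would first consider optical interference. Cell-free compound wells reveal added signal, while spiked lysates reveal quenching or inhibition of LDH itself. Those controls behaved, and nuclear counting provides a second measurement with different chemistry. Any effect on luciferase is irrelevant because neither readout uses it.

I then think about the surface and the medium. Collagen, plastic and serum proteins could bind these hydrophobic compounds and lower their free concentrations. However, her claim concerns the doses added under these culture conditions, so binding would not undermine it. Serum can also contribute background LDH, but the detergent controls and narrow intervals indicate adequate range. DMSO can affect membranes, although 0.2% is mild and is matched throughout, so the comparison still isolates what the compounds add.

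The staining and handling deserve a look too. Dead cells can detach and escape imaging, making the remaining population look healthy. That should lower the Hoechst count and leave LDH in the medium, so agreement between the assays argues against it. Hoechst can stress cells during prolonged exposure, and AHR ligands may alter its efflux, but endpoint staining leaves little time for toxicity, and a modest brightness change should barely affect counts. Finally, cells in early apoptosis can retain LDH and exclude propidium iodide. That leaves later death possible, but she has claimed only that cells are not killed within four hours.

I find no remaining risk that warrants changing the experiment, and I would go ahead as planned. Because her intervals exclude more than five percent additional death, she has positive evidence that any effect is small. I am confident that her reading follows for these cells, at these doses, over this period.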